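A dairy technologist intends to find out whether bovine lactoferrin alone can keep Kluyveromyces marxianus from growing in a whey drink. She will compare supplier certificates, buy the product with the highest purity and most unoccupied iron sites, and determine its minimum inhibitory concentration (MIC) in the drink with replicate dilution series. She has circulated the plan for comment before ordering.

The main change is to order two products. Certificates do not reliably predict inhibition of yeasts. Against Candida and Cryptococcus in defined media, a highly pure lactoferrin can be about eightfold less potent than dairy powder after both undergo the same iron depletion. The cause is unknown. That knowledge covers few products and is not established for foods or her yeast, so she needs a comparison in the drink itself.

1. She should test her chosen lot beside a second source, ideally one with known activity. If both MICs are measurable and lie within replicate variation of each other, she can record the lot and carry on.

2. If they clearly differ, she should divide each product into three portions and leave the first untreated.

3. The second portion is depleted by dialysis against citrate at pH 3 for 24 hours, followed by water for 24 hours.

4. The third is loaded by incubation with ferric nitrilotriacetate, at two irons per protein molecule, for 1 hour at pH 7.4. Dialysis against water for 48 hours then clears the excess.

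5. She should measure protein again, because a sample diluted during dialysis will seem to have lost potency. Iron is measured by ICP-MS, and percentage saturation is 100 times the moles of iron divided by twice the moles of protein.

6. All six portions go into one assay. Differences within a product show what iron does, and the difference between the depleted portions shows what source does.

In defined media, loading active powder to about 70% saturation abolishes its measurable activity, but it does not follow that removing iron will rescue a weak product. If the weaker one improves until the gap closes, iron is implicated. If the gap remains at similarly low saturation, the products differ in some way this test cannot name.

She should request both samples now and place the bulk order according to their MICs in the drink.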